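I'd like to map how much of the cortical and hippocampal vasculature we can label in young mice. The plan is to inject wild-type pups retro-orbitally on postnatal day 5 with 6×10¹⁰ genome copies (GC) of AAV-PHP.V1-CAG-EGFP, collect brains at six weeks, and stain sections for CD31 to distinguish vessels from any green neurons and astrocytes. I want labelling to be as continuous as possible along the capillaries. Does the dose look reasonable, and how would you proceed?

Yes, use 6×10¹⁰ GC. That is an ordinary amount for widespread delivery, which is what you want.

Such a dose becomes a problem when the vector starts lesions and the animals must live on with only a few. With Cre-dependent KRAS(G12D) in this capsid, tamoxifen-treated Cdh5-CreERT2 pups injected at the same age die by day 20, and sparse malformations call for only about 3×10⁷ GC. Those lesions depend on the mutant gene. Your vector carries only EGFP, so a comparable dilution would just leave most vessels unlabelled.

1. Calculate the stock volume from the titre. At 1×10¹³ GC/mL, for example, each pup needs 6 µL. Make it up to your approved injection volume with sterile diluent.

2. Inject retro-orbitally under anaesthesia on day 5. Warm the pups until they recover, return them to the dam and monitor them as usual. Leave a littermate or two uninjected to establish background fluorescence.

3. At six weeks, perfuse and fix the brains, then cut sections at matched levels through the cortex and hippocampus.

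4. Stain for CD31 with a fluorophore well separated from EGFP. This matters because CAG is active in many cell types and the capsid also transduces neurons and astrocytes.

5. Collect confocal stacks with the same settings for every animal. Choose fields in the CD31 channel so that bright green patches do not influence your sampling.

6. Trace the CD31-positive vessels and score EGFP within the endothelium. Inspect single optical sections, as astrocyte endfeet wrap vessels and can resemble endothelial labelling in a projection.

7. Divide EGFP-positive vessel length by total CD31-positive length for each region, and summarise by mouse.

Go ahead with the full dose and the CD31 counterstain as planned.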